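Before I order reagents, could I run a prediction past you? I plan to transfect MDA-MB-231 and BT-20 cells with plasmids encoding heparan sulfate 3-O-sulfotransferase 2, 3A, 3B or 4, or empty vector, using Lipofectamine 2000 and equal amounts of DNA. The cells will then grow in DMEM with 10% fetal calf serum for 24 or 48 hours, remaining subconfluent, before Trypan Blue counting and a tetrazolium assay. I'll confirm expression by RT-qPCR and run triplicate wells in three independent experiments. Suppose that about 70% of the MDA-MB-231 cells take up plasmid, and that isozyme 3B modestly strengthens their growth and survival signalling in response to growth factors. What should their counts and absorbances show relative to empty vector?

Let's follow the effect from plasmid to cell number. We get DNA into 70% of cells, so the other 30% dilute any benefit. The transcript then has to become a Golgi enzyme, and newly modified heparan sulfate has to replace the old chains at the surface. That uses much of the first day, and RT-qPCR confirms only the transcript.

Next, we need stronger signalling to become extra cells, and this is where we probably lose most of it. Subconfluent MDA-MB-231 cells in 10% serum have abundant growth factors, plus mutant KRAS driving the same pathways. They already cycle near their maximum rate, so extra signal has little to accelerate. Better survival adds little too, because few cells are dying once lipofection stress passes.

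How much could remain? As a rough estimate, we have one doubling after the enzyme takes effect. Even a generous 10% increase in growth rate in 70% of cells gives only about 5% more cells. A clear 20% gain would need those cells to grow about 35% faster, which is implausible here. Counting scatter would cover the smaller gain, and tetrazolium reduction largely reports the same cell number.

So we should expect 3B counts and absorbances essentially indistinguishable from empty vector at both times, despite good expression and a real signalling effect. To reveal it, we should let the cells recover from transfection, then switch to about 1% serum, keeping 10% alongside, and read at 48 and 72 hours. With growth factors limiting, 3B has room to raise both readouts.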